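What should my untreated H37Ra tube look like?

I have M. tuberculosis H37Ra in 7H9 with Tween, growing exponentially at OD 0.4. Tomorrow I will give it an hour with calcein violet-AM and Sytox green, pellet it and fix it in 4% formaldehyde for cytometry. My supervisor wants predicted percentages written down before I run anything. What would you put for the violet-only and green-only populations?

**Best answer:** Put down 90–95% violet-only and 0–5% green-only. Those values come from H37Rv, so for H37Ra they are a reasonable prediction that you still need to verify.

You might be tempted to write 65%, reasoning that the envelope excludes calcein and that fixative makes cells leaky. That would leave you some 25–30 points low. Loading is efficient, and staining followed by pelleting and fixation preserves both signals without another wash.

Your gates do matter. Use unstained bacteria to decide where violet positivity begins. Then display the untreated tube containing both dyes and draw a polygon wide enough on the green axis to hold the complete live cloud. Healthy cells carry some Sytox background, which quadrants set on unstained bacteria can mistake for damage. Outline dead cells using a heat-killed tube with both dyes.

To verify the setup, check single stains for spillover and see whether blends with 0, 25, 50, 75 and 100% killed cells read accordingly. If you really get 65% with many double-positives, suspect that boundary or an older culture.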